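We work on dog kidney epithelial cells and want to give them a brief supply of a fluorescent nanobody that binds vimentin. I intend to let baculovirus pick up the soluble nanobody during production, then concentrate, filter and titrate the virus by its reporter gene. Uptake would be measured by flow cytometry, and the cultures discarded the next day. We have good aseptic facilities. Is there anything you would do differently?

I would move the filtration earlier. With mCherry-loaded baculovirus on human cells, filtering the concentrate severely reduces protein delivery yet barely lowers titre. Whether your nanobody suffers likewise is unsettled, but avoiding the risk costs little in overnight cultures. Judge the stock by nanobody fluorescence in cells as well as by titre, which reflects only gene transfer. Pass the clarified, dilute supernatant through 0.45 µm PVDF, pellet aseptically at 80,000 × g for 90 minutes, resuspend in ice-cold sterile PBS, and add it to your cells unfiltered.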